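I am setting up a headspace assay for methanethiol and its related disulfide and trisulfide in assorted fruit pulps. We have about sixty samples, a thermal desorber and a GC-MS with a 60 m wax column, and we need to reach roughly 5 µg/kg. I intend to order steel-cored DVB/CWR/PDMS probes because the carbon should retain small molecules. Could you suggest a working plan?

Change that order to thin-film SPME devices and glass-jacketed PDMS stir bars. Despite the carbon, your proposed probes can overlook methanethiol far above your target level. Steel-cored probes may also overstate polysulfides, possibly by oxidizing the thiol, though that mechanism is not established.

1. Use one conditioned film and one conditioned bar per vial. The film supplies area and the bar adds capacity. A second bar is unlikely to help.
2. Fix both in the headspace of a sealed 20 mL vial containing 3 g of pulp and internal standard.
3. Allow 150 minutes at 40 °C without stirring.
4. Desorb them together, splitless, finishing with five minutes at 240 °C and trapping on Tenax TA at −10 °C.
5. Quantify against standards prepared in pulp.

Labs have had mixed success, so try a few devices before buying in bulk. A spike of only methanethiol, near 10 µg/kg, should give its own peak and leave the polysulfides unchanged. For each new fruit, compare 60 to 180 minutes, stopping when signals plateau or precision deteriorates.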